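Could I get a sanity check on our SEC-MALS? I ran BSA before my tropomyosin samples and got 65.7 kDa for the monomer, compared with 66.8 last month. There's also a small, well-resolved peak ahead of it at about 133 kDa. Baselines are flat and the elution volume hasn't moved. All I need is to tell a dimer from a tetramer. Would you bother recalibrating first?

I wouldn't recalibrate. BSA monomer is about 66.4 kDa, so both readings are within roughly 1% of the expected mass, comfortably inside normal SEC-MALS error. The 133 kDa peak is the usual BSA dimer, and it shows that your system can distinguish the twofold difference you care about.

For the tropomyosin analysis:

1. Use refractive index for concentration if you have it, with a dn/dc of 0.185 mL/g. Tropomyosin absorbs weakly at 280 nm, making UV concentrations less reliable.
2. Compare the mass across the center of the peak with your construct's chain mass. Full-length muscle tropomyosin should give about 66 kDa as a dimer and 131 kDa as a tetramer.
3. Go by the measured mass even if the peak comes off early. Tropomyosin is a long rod, so its dimer elutes well ahead of a globular protein of the same mass.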